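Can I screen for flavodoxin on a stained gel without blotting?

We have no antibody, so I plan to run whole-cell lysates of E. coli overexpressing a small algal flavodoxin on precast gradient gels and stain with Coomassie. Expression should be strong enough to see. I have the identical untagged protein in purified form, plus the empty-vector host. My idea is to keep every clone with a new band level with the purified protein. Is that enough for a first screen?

Add one lane to your first gel: purified flavodoxin mixed into empty-vector lysate before the sample buffer. Use that as your position marker. Whatever the detection method, lysate can make a small protein lag behind its pure counterpart, so your rule could discard good clones.

Keep cell loads equal and band strengths similar. Pick clones whose band matches the mixture and is missing from the host alone. Keep the pure lane beside the mixture too. Evidence for the lag comes from a different protein and gel, and that pair will show whether yours shifts.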